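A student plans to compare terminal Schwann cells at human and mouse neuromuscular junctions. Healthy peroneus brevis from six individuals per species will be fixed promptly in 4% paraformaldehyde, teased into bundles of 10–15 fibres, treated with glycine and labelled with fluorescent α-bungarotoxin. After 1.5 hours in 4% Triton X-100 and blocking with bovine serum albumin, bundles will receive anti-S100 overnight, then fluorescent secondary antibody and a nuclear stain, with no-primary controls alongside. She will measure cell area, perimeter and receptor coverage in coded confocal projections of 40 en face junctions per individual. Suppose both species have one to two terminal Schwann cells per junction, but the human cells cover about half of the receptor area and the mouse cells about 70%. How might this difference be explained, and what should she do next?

With similar cell numbers, I'm looking at a difference in how far each cell's cytoplasm extends over the receptors. Could poorer staining in human tissue mimic that? Human muscle has more connective tissue, and antibodies penetrate less readily than bungarotoxin. But she would have to miss nearly 30% of the true overlap to turn 70% into 50%. In promptly fixed, finely teased, thoroughly permeabilised bundles, that seems unlikely, especially if cell bodies and processes are crisp. The strong Triton comes after cross-linking and suits these whole mounts.

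I also wonder about projection, since flattening a curved endplate can create apparent overlap. Selecting en face junctions in both species limits this, and I wouldn't expect the remainder to produce 20 percentage points.

I'd therefore read this as a real difference in junction architecture. Human endplates tend to be small and made of separate, coin-like receptor patches, whereas mouse endplates are larger, continuous pretzels whose branches Schwann cell processes follow closely. The same number of cells can thus cover less of the human receptor field without implying disease or denervation.

Next she should add nerve terminal labelling, such as SV2 with neurofilament, and examine the three-dimensional stacks. Schwann cells cap the terminal, so this will distinguish human terminals that occupy less of the receptor area from terminals that are less completely capped. Her existing images can also show whether the human cells are simply smaller or place more of their cytoplasm outside the receptor patches.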